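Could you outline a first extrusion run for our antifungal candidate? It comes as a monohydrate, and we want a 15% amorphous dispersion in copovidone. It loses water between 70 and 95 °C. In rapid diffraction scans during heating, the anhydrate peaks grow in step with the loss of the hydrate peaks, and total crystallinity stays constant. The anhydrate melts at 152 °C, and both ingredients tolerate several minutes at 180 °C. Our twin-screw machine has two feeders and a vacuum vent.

I would use an ordinary preblend. Some hydrates pass through a short-lived disordered state as they dry, and can recrystallize before a preblended polymer softens. Those are worth feeding separately into a cooled melt, just before kneading. Your diffraction scans show one crystal form turning directly into another, so there is no disorder for a second feed to capture.

1. Weigh the monohydrate as the required dry drug mass divided by (1 − its water fraction). Blend it with the copovidone and feed at the main throat.
2. Raise the zones progressively to about 160 °C, with kneading blocks where the polymer has softened. Heat and mixing will melt the anhydrate and dissolve it in the carrier.
3. Draw off water at the vacuum vent to limit bubbling.
4. Watch torque and measure the actual melt temperature, keeping it below 180 °C.
5. Check the cooled strand by polarized light microscopy and diffraction, then measure drug content, impurities and moisture.

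If crystals survive, increase mixing or temperature within your stability limit, or lower the loading.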